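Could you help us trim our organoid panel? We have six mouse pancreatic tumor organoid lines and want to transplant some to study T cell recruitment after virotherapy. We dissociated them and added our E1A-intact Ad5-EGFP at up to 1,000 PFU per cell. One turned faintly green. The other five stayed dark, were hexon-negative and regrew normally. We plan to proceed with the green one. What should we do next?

All five rejections rest on readouts that can stay negative after successful entry. Mouse cells can make E1A and go no further, yet become more visible to T cells and yield treatable tumors.

Before trimming anything, expose all six lines to 0, 10, 100 and 1,000 PFU per cell beside a permissive human line. Wash and harvest one sample immediately to measure carryover, then run E1A Westerns at 24 and 48 hours. Check weak signals by RT-qPCR, including a no-RT reaction. Any organoid making new E1A stays, however dark. Remove one only if the top dose is negative and the human control works.

Next, stain for MHC I and CD80 at roughly 100 PFU per cell, gating on live cells regardless of EGFP. Divide treated by mock background-subtracted medians in three independent experiments.

Finally, compare vehicle, live, UV-inactivated and unarmed virus in immunocompetent hosts, and test CD8 depletion. The evidence behind this advice is thin and does not cover organoids, so that confirmation matters.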